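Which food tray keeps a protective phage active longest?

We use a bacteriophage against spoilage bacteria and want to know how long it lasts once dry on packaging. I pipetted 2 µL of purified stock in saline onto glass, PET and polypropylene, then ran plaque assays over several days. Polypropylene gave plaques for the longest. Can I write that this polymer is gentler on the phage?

Repeat the comparison at equal plaque-forming units per wetted area before writing that. Drops bead on polypropylene and spread on clean glass, and denser deposits stay detectable longer, so geometry alone could produce your ranking. Photograph the drops beside a scale, choose one density well above detection, and set each concentration to target density × footprint / drop volume. Report the doses and drying times, which will differ. Evidence for this effect comes from plain and coated glass, so include a tenfold lower density on each tray material to see how much it matters for your phage.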